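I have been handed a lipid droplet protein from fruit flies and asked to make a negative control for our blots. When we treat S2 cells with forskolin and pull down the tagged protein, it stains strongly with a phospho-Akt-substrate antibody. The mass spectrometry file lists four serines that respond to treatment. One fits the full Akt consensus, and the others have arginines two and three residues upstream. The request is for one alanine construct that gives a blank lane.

I doubt one substitution will do it. This antibody can bind PKA-type sites lacking the arginine at −5, so all four serines are candidates. I should expect the consensus mutant to keep its band, perhaps weakened, and motif fit cannot tell me by how much. I'll order the singles and combinations together, including the quadruple. Then I'll blot them beside wild type, with and without forskolin, and divide each signal by total recovered protein. My control will be a construct whose induction falls to background and which still functions.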